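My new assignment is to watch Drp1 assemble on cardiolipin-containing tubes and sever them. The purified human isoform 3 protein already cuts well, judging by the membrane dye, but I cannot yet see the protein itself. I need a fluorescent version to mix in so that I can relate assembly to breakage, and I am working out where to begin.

Unlabeled Drp1 could conceal a dead probe, so I will test mine alone. It must stay on washed tubes and hydrolyze GTP clearly faster with cardiolipin liposomes than without, with wild type as my benchmark. Ordinary Alexa 488 maleimide labeling practically destroys that stimulation. BODIPY-FL iodoacetamide can keep it but risks aggregation. GFP weakens Drp1 at either end, though C-terminal mEGFP, mixed 1:1 with unlabeled protein, is a reasonable choice if it passes. Since labs disagree about these probes, I will rely on my own checks.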